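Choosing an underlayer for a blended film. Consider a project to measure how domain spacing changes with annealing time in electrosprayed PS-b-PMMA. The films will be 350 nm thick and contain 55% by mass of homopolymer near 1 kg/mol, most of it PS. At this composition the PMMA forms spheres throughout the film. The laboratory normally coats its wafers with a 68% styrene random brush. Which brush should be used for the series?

Keep the laboratory's usual brush, and prepare it in the same way for every sample. The deciding fact is that the domains are spheres. A sphere has no axis that could stand up or lie down, so there is no domain orientation for which to retune the brush.

The choice takes more work when a film rich in very short homopolymer forms cylinders or lamellae. Neutrality rules drawn from neat copolymers can then give the wrong answer. For example, well-ordered cylinders lie horizontally in thick electrosprayed PS-b-PMMA blends on a brush near 70% styrene, where those rules predict vertical ones. Such blends need their orientation checked through the full thickness before a brush is adopted. The present film shares their ingredients, but a search for a brush that makes its domains vertical would have nothing to find.

Graft and rinse the brush as usual, spray all films to the same thickness, and anneal them at one temperature for the chosen times. Then obtain the sphere spacing by scattering or microscopy and plot it against annealing time.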